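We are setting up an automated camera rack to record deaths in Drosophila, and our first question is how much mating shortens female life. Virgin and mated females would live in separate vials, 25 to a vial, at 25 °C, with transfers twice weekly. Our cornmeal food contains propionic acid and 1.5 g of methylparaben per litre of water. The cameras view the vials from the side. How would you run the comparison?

Most people would randomise the rack positions and leave the cameras to work, trusting one batch of food to give equal conditions. Yet virgin females' vials repeatedly acquire a mucous surface film on one facility's preserved cornmeal, malt and syrup diet. Its effect on lifespan is unsettled, but if it formed in your rack and harmed the virgins, you would underestimate the cost of mating.

Look at the food surfaces yourself each day throughout the run, and log film separately for the two groups. If there is none, keep your food.

If you find it, house both groups on your current food and on a trial batch with 3 g of methylparaben per litre of water, equalising the solvent. Compare film, survival and egg laying, using clean mated vials to see what the extra preservative does by itself. Should film persist or the flies suffer, try fresh standard food every one or two days for everyone, and inspect again.

Repeat on film-free food any run in which only the virgins had film.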